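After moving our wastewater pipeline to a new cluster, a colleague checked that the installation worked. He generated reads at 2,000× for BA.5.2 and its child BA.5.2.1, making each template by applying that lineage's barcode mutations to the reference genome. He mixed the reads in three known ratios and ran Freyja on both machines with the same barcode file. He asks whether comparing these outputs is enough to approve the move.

Compare both outputs with the input ratios, and approve the move if the machines agree and recover those ratios within sampling error. Parent and child estimates can be biased when real genomes depart from their barcodes and share a neighbor's mutations, in which case one fits haplotypes from the whole tree and sums afterward. Here the templates were built from the barcodes themselves, so no such mismatch exists and the ordinary fit is appropriate. Record the result as an installation check, since it does not measure accuracy in sewage.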